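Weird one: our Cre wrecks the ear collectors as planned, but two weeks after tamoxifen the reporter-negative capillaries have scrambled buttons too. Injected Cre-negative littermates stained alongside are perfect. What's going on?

My best bet is that the capillaries are reacting to the collector failure. They drain into those vessels, and severe collector damage can disorganize their buttons within two weeks even though they keep the gene. Back pressure, stagnant lymph and inflammation are plausible links, but the mechanism is uncertain.

The next possibility is that the capillaries lost your gene without activating the reporter, since the two loci recombine independently. Check for the protein or use an in situ probe against the deleted exon. Failing that, run deletion PCR on sorted reporter-negative cells positive for CD31, podoplanin and LYVE1. Damaged collectors can gain LYVE1 and contaminate that sort, so confirm any deletion in vessels with blind ends. If the capillaries are deleted, you need less tamoxifen or a tighter driver.

Cre toxicity is a distant third. Your littermates clear tamoxifen alone and the staining, but it takes injected Cre-positive mice without the floxed alleles to cover this.

The quickest clue is in your existing images. Dilated capillaries with the worst buttons feeding the worst collectors favour a drainage problem, while scattered abnormal cells in well-drained territory favour hidden deletion. Then take three or four mice per group at about days 3, 7 and 14. Inject roughly 1 µl of high molecular weight fluorescent dextran into one ear tip to look for stasis and reflux, and stain the other ear for VE-cadherin, LYVE1 and CD45, since injection itself disturbs junctions. If poor drainage is responsible, the collectors and drainage should fail before the buttons change.

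For a direct test, obstruct ear drainage surgically in wild-type mice and examine capillaries well away from the wound, alongside shams. Similar scrambling would show that poor drainage is sufficient. If the changes track leukocytes more closely than dilation, try dexamethasone, remembering that it also promotes buttons directly.

Meanwhile, don't use those reporter-negative capillaries as your unaffected internal control. Use matching capillaries from your injected littermates.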